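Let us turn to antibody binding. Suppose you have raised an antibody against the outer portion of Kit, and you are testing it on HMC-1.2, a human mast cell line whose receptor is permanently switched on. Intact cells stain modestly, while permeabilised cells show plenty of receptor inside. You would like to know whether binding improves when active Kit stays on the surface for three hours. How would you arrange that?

You must shut two doors. Block only clathrin, and mutant Kit apparently slips in through lipid rafts and is degraded within those three hours, costing you your antigen. So add 50 µM Pitstop 2 together with 1 µg/mL filipin, which closes the raft route. Then demand two things: Kit staining at the plasma membrane, and a mature 160 kDa band that matches vehicle after correction for loading. Support for this rescue is thin and laboratories disagree, so test it in your human cells alongside vehicle and each single drug.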